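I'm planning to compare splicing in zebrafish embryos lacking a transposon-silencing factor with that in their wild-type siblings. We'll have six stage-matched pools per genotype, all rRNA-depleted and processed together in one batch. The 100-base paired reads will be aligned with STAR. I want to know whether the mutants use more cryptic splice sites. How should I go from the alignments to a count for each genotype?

Batch effects would normally come first, but processing everything together takes care of that concern.

Notice that your treatment may change how much hard-to-place material enters the measurement. When a fragment could belong to either of two adjacent, similar regions, a best-fit search may divide it between them to get rid of a small discrepancy. Anything that supplies more such fragments then appears to cause more breaks.

Losing silencing may well raise transposon RNA, and STAR can split unspliced transposon reads between nearby copies. The mutants would gain apparent introns, and you might report a splicing defect where only expression had changed. Library composition alone has this effect in human brain, where depletion gives five to eight times the suspect share of spliced alignments seen with poly(A) selection. For your fish it is a suspicion, and I can't give you its size.

To find out, run EASTR on all twelve samples before counting. Invented introns can have canonical ends, good overhangs and support in every replicate, so the useful test is whether their two flanks align to each other and occur repeatedly in the zebrafish genome. Remove alignments that support flagged junctions, but keep other junctions in transposons, which may be real. Report the flagged fraction by genotype and recount distinct junctions at equal depth. If the artifact is contributing, the mutant excess should shrink. Treat only what remains as possible cryptic splicing.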